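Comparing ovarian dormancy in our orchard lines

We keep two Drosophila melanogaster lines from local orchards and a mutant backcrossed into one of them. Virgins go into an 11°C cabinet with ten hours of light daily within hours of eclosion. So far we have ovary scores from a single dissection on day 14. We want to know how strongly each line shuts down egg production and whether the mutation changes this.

Follow each line through time before ranking them, because deep arrest is temporary. Expect yolk in roughly half of females at one to two weeks, in the fewest near three weeks, and in about half again by six to nine weeks without rewarming. Day 14 can therefore make a line that arrests well look unresponsive, and simply waiting much longer can do the same.

1. Set up separate vials for weeks 0, 1, 2, 3, 4, 6 and 9. These dates cover both rises and bracket the low point. If you can afford only one, begin with week three.
2. Allow at least four independent vials of about ten females per line and date. For a proportion p among n females, the standard error is sqrt(p(1−p)/n). Forty females leave a 95% margin of about 15 percentage points near 50%, before vial variation.
3. Call a female positive if any chamber is at stage 8 or later. Keep that cutoff constant, since changing it changes the curve. Note the most advanced stage and any degeneration, because one chamber is enough for a positive score.
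4. Check your scoring on newly eclosed females, which should have no yolk, and females kept for a week at 25°C, which should all have it.
5. Rewarm spare vials after three weeks to confirm reversibility. Expect some mature eggs within a week. After six weeks of cold, recovery may still be incomplete a fortnight later.
6. Find each line's own minimum. The expected percentages rest on one laboratory's work, and timing and depth may differ here.
7. Compare the mutant with its own background at every date. Late samples reveal differences in maintaining arrest.

Early or late yolk alone does not mean the cabinet failed. The dip probably reflects resorption, but dissecting different females each time cannot prove that. This design also cannot separate cold from day length.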